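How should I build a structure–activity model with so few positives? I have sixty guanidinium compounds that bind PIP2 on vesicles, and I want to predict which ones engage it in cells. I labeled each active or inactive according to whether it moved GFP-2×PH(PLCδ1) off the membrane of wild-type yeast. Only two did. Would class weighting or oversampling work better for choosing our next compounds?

Fix the labels before trying either. An active binder can fail to dislodge that probe from normal yeast, probably because the probe wins the competition for PIP2. Your model might learn only what makes a compound exceptionally strong or permeant.

Rescreen with PIP2 partly lowered. Take raffinose-grown strains carrying inducible myristoylated p110α or a kinase-dead version, and add 2% galactose for five hours, with and without compound. Verify that active enzyme alone gives intermediate labeling, because near-complete depletion also hides hits. Count upward of 100 cells per group in at least three runs.

For each compound, find the fall in percent labeled cells in each strain. A greater fall with active enzyme identifies a candidate that your screen missed. Keep your two direct displacers as a separate category.

Confirm candidates without the probe by looking for greater growth inhibition with soluble p110α than with kinase-dead on identical medium, and then train. Pilot a few compounds first, since this logic comes from neomycin only. Name the endpoint "reduced availability" unless you also measure total PIP2.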